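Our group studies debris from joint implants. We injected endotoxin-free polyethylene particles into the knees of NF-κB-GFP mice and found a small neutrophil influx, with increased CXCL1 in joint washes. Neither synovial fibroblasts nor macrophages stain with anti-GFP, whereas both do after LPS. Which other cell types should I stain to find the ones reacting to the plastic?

Keep fibroblasts and macrophages on your list and change the readout. Reporter staining can miss mild sterile inflammation in lung despite bright LPS controls. Whether knees behave similarly is uncertain, but qPCR will let you check.

Sort both populations, excluding neutrophils, at several early times after polyethylene, vehicle or LPS. Collect at least four independent preparations per condition. Run Cxcl1, Cxcl2, Tnf, Nfkbia and Nfkbiz against stable reference genes, comparing each population with its vehicle counterpart. Accept consistent increases in several targets as a response, even where GFP stays invisible.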